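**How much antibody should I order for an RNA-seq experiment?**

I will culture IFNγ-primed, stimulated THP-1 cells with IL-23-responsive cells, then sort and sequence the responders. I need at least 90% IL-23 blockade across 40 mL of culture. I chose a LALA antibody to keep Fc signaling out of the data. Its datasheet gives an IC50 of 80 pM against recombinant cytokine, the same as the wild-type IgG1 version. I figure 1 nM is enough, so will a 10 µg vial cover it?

Order about 500 µg. At 1 nM you may block only about half the response, and IL-23-dependent genes could look unaffected.

Datasheet potency usually reflects premixed cytokine. A steady supply from neighboring cells appears harder to neutralize. Wild-type IgG1 offsets this by binding CD64 at the source and stays near 80 pM, but you should budget for LALA being 5-20 times weaker. That means an IC50 of 0.4-1.6 nM, with 0.8 nM as a working guess.

For a Hill slope of one, fractional inhibition is C/(C + IC50), so 90% requires nine times the IC50, or up to about 15 nM. Choosing 50 nM leaves some margin. For a 150 kDa IgG, that is 7.5 µg/mL, or 300 µg in 40 mL, with the remainder available for a pilot.

The size of this shift is not well established, and your slope may differ. Before sequencing, test twelve threefold dilutions from 160 nM in your actual co-culture, measure an IL-23 response, and pick a dose on the fully inhibited plateau.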